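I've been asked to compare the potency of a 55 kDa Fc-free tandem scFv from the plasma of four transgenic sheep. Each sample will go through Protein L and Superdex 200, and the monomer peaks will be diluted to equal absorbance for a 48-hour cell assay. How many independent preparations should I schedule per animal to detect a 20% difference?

Before counting preparations, I notice that my doses rest on one size window cut from a mixture full of related proteins. Molecules that move alike get counted as one, usually the one being sought. Microbiologists meet this when a circular plasmid, opened by a nuclease, lands on the gel band of a linear plasmid, and two are recorded as one.

If a sheep protein shares my peak, I will underdose the fragment. An animal with more of that protein would seem to make a less potent product, and replicates would only make the error more convincing.

I don't know that sheep plasma does this, but bovine plasma can. Although charts list bovine immunoglobulin as not binding Protein L, the eluate can hold IgG, albumin–product complexes and a roughly 50 kDa kappa species that stays with the monomer through sizing.

So I'll start with a pilot from each animal and measure sheep IgG in the eluates. Where present, it should stick to Protein G in PBS at pH 7.2, while my Fc-free fragment flows through. After sizing, I'll check albumin by blot and compare reduced and nonreduced silver-stained gels, at 500 ng per fraction, for kappa dimers falling to 25 kDa. I'll set the replicate number from the scatter among repeat preparations that pass those checks.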